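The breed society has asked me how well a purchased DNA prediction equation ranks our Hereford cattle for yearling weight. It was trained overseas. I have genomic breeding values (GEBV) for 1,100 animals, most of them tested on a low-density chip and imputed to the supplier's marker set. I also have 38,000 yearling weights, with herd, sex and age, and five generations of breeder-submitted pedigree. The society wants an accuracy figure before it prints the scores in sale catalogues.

These data come from people recording matings, labelling hair samples and running software to infer untyped markers. Each stage admits errors that do not follow the pedigree. Although a GEBV is fully heritable in theory, its estimated heritability can be as low as 0.4, so I need to estimate its residual variance.

1. I will remove any training animals' records, keeping ungenotyped relatives' weights and the full pedigree.
2. I will fit GEBV = mean + animal + residual. Heritability clearly below one, allowing for its standard error, means checking parentage, sample identity and imputation.
3. I will fit this jointly with weight = fixed effects + animal + residual by bivariate REML. Genetic covariance is G ⊗ A, with G unstructured and A the pedigree relationship matrix.
4. Most importantly, I will estimate both residual variances and, since some cattle have both observations, their covariance. I will start from the univariate variances and small covariances, giving the GEBV residual at least 5% of its variance, and require only positive definite matrices.
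5. If the data support them, weight gets maternal genetic and maternal permanent environmental effects. G becomes 3 × 3, including direct–maternal and GEBV–maternal covariances.
6. Accuracy is cov(a,g)/√[var(a) × var(g)], where a and g are the direct additive effects for weight and GEBV. I will report it with GEBV heritability and both standard errors.

Fixing the residual at zero would count noise as genetic variance, multiplying accuracy by roughly the square root of GEBV heritability, a loss of about 30% at 0.5. Omitting a positive residual covariance should push it upward instead. These expectations rest on theory, so I will run the constrained fit as a sensitivity check, adopting it only if the free residual converges to zero. Neither fit can rescue poor data or an unsuitable equation.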